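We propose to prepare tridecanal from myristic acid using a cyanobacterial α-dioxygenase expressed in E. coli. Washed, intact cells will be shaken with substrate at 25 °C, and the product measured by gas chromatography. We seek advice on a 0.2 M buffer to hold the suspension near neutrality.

Review. A supporting ingredient at this concentration invites scrutiny, because minor interactions grow with dose. Concentrated loading salt, for example, can make a column meant for sugar-bearing proteins retain sugar-free ones too. Purified α-dioxygenases can be strongly inhibited by phosphate and some sulfonate buffers, which is why their pH profiles are best measured in separate acetate, Tris and glycine buffers, cross-checked at equal pH.

That problem arises when the enzyme is bathed directly in the buffer. Yours stays inside intact cells, which convert fatty acids in 0.2 M phosphate, probably because they regulate their internal phosphate. Use ordinary 0.2 M phosphate near pH 7, resuspend the washed cells in it, and follow tridecanal formation as proposed.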